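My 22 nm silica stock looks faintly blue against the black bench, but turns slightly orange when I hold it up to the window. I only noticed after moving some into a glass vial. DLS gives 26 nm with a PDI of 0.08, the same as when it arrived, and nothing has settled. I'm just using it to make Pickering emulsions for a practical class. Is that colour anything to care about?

No, that colour is normal for a well-dispersed silica sol, and your stock is fine to use. Particles this small scatter blue light much more strongly than red. Against the black bench you see the scattered blue, while against the window you see the light that has passed through, which has lost some blue and looks orange. It's the same Rayleigh scattering that gives us blue skies and sunsets, and the clear vial has simply made it visible.

Your DLS backs this up. It is very sensitive to aggregates, so an unchanged size and a PDI of 0.08 are good evidence that nothing has happened. Reading 26 nm for a nominal 22 nm is also expected, since DLS measures the hydrodynamic size and favours the larger particles.

Go ahead and make the emulsions as planned. Keep the stock capped at room temperature, don't let it freeze, and add any salt or acid only to the portion you're using. You would only need to recheck it if it became noticeably milkier, thickened or formed a sediment.

It's worth passing the vial round the class, too. Shine a white phone torch through it and the students can see blue from the side and orange looking towards the light, then compare that with their emulsions, which look white because large droplets scatter all colours about equally.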